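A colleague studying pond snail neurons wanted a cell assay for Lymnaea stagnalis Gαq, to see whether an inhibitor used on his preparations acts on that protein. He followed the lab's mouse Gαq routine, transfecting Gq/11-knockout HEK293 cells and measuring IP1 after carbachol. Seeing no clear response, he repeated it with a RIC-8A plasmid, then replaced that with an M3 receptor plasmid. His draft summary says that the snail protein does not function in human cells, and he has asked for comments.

The summary goes beyond the work, because no dish received RIC-8A and extra M3 together. With nematode Gαq, each can look useless while the pair restores a response. One untested explanation is that the chaperone fixes folding and the receptor offsets weak coupling, with either defect enough to hide the signal. Mouse Gαq needs no such help, so its routine is a poor guide. Whether a snail protein behaves like this is unknown, and even the nematode picture is mixed from lab to lab. He should check it directly as follows.

1. Make the complete mixture the lead condition. Each 10 cm dish of 2.8 million cells gets 3 µg snail Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, delivered with 24 µg polyethylenimine.
2. Rerun the three earlier conditions on the same day, holding total DNA constant. Match every condition with one that omits Gαq, so that an effect of the helpers is not credited to the snail protein. Add mammalian Gαq as proof that the readout works, without treating it as proof of anything more.
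3. Harvest at 48 hours and use 50,000 cells per well in 384-well format. Incubate at 37 °C for 40 minutes in LiCl buffer with graded carbachol up to 100 µM.
4. Express each response as stimulated less unstimulated IP1 concentration. Count only those that are dose-dependent and larger than the matched control over three independent transfections. Should none qualify, examine expression and localization before writing that the protein is inactive.
5. Use the resulting curve to set the carbachol concentration for inhibitor work, as an intermediate dose may give the largest signal.
6. Verify any inhibition with a calcium mobilization assay, and list the two potency estimates separately with their agonist doses.

Until then, the summary should say only that no response was detected under the conditions tried.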